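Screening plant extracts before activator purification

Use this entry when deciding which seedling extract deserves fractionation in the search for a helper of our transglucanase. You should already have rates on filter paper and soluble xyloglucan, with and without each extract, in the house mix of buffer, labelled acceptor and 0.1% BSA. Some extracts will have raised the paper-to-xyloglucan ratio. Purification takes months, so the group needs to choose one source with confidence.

Establish the baseline before choosing. At 0.1% BSA, activity on paper can be strongly suppressed, probably by enzyme adsorbing to fibres. Any protein-rich extract might relieve this and pass for an activator. Steps 1 to 3 matter most.

1. Without extract, assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Apply 20 µl per 20 mg of paper throughout so that loading cannot explain a change. A gain on paper alone indicates a surface effect, while a shared gain suggests stabilisation.

2. Measure retention, because rates alone do not identify the cause. At every dose, keep enzyme on paper overnight in a humid chamber without acceptor. Elute in buffer for about six hours and assay on xyloglucan. Calculate recovery as eluted activity divided by the activity of identically processed enzyme never exposed to paper. Better recovery with more BSA supports adsorption.

3. Adopt and record the smallest dose giving near-maximal paper activity, since a ratio that still responds to BSA is an unsafe baseline. Use 3% provisionally if titration is impossible. That value rests on a single enzyme, so confirm it when you can.

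4. Titrate untreated paper and paper pretreated with 6 M NaOH separately, and report both. Poorer accessibility can leave untreated paper with about a tenth of the activity.

5. Retest the extracts on top of high BSA at one recorded temperature, since temperature also moves the ratio. Watch for hemicellulose in extracts, because it can coat fibres and cut activity by half or more.

6. Fractionate an extract whose stimulation persists, as simple blocking is then unlikely to explain it. Expansins are possible causes, but this assay cannot identify them or show that the effect operates in cell walls.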